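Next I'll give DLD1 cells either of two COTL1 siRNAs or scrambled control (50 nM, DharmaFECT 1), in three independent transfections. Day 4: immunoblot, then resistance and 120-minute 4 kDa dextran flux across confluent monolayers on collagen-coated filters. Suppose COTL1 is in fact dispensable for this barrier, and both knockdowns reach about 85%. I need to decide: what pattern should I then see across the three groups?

From the cell's side, the first event is a dose of lipid and RNA, which can cause some stress during the first day or so. All three groups experience that. Over the following days, the cells in two groups lose most of their COTL1, but on your premise this costs them nothing as they polarise and seal their junctions.

During that time, each siRNA may also partly repress unintended transcripts through its seed sequence, which is a real possibility at 50 nM. To open the barrier, though, it would have to reduce a limiting junction component substantially, or impair growth or survival enough to leave gaps. Most seed effects are modest, and your monolayers are confluent when measured. An individual siRNA occasionally does produce such a phenotype, but that isn't the likeliest outcome, and two different sequences doing so together is less likely still.

On day 4, the cells leave the incubator, cool a little and meet fresh solution. Cooling and medium changes can shift resistance within minutes, but the groups share this handling, so it should not separate them if the filters are equilibrated and read alike. Two hours in warm medium with dextran is mild, and far too short for COTL1 to recover appreciably. The cells are therefore still confluent and depleted during the measurement.

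You should see COTL1 at about 15% of the scrambled level in both knockdowns, with similar resistance and similarly low 4 kDa dextran flux across all three groups, within normal variation between transfections. If just one siRNA unexpectedly made the monolayer leaky despite equal knockdown, that would point to an off-target effect of that sequence.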